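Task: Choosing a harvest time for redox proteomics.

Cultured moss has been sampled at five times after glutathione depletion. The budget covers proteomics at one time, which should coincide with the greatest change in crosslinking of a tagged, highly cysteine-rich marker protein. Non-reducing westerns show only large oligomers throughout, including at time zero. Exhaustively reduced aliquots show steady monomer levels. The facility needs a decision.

Likely cause: The flat time course may reflect a saturated assay. Once a subunit is tethered, further disulfides leave it in the oligomer pool. Breaking only some bonds can reveal how firmly it is held.

Action: Postpone the choice and find an intermediate reducing condition.

1. Re-extract with 100 mM N-ethylmaleimide and no reductant. If unreduced lanes now show a quantifiable mixture, use those.
2. Otherwise, treat time-zero and late extracts with 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS buffer. Adjust this untested range as needed, and do not assume that 4% reduces this marker completely.
3. Hold protein concentration, exposure and heating constant. Load pairs by dose, separate unreduced lanes from reduced ones, and include the wells in the transfer.
4. Plot oligomer/(monomer + dimer + oligomer), which should decline with dose.
5. Run every time point at a dose where time zero displays both monomer and oligomer.

Decision: Submit the time showing the greatest change across independent cultures. The change reflects susceptibility to reduction, so treat it as an indirect guide to crosslinking.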